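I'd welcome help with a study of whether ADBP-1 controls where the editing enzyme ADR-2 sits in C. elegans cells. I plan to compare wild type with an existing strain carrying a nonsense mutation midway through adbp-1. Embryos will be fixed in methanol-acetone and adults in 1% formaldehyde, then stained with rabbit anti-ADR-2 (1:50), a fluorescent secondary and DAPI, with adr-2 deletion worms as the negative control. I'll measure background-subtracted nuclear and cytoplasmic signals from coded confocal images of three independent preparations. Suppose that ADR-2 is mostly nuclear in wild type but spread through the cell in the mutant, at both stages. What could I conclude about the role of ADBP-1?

If the conclusion that ADBP-1 controls ADR-2 localisation proved wrong despite a clean deletion control, the fault would have to lie in something that differs between the strains other than ADBP-1's effect on location.

One candidate is abundance. Losing a binding partner could destabilise ADR-2, leaving a faint haze that resembles redistribution. For this to mislead, the mutant signal would have to fall close to nonspecific staining. The adr-2 deletion worms define that floor, and measuring the two compartments separately shows whether specific cytoplasmic signal remains. Some loss of protein is plausible, but it would not by itself turn a nuclear pattern into an even one well above background.

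Fixation is another candidate, since soluble protein can leak or shift during processing, and an animal lacking the antigen cannot reveal this. However, the artefact would have to affect only the mutant and recur with both a precipitating fixative in embryos and a crosslinking fixative in adults. That is unlikely.

The step that the controls really cannot see is the history of the strain, which might carry a second mutation. That mutation would have to displace ADR-2 independently, in a strain that happens also to lack an intact ADR-2 binding partner. The known lesion is a much simpler explanation, although rescue or a second allele would settle the point. Any truncated ADBP-1 that survives would bear on whether the allele is null, without undermining the need for the intact protein.

The result would therefore support the conclusion that ADBP-1 is required for normal nuclear enrichment of ADR-2 in both embryos and adults. It would not distinguish nuclear import from retention or stabilisation of the nuclear pool, nor show that the effect is direct or that editing changes as a result.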